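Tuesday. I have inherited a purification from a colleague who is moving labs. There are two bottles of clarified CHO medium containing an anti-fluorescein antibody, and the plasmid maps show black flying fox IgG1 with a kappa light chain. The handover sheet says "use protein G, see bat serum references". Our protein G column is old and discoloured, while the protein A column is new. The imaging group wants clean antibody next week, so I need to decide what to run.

Ordinarily I would copy the published protocol for the species, but those references describe serum, whose overall preference can hide the behaviour of one subclass. My bottles hold only IgG1, and recombinant black flying fox IgG1 binds either resin. I will use protein A. Had the Fc been untested, I would first have compared its CH2–CH3 contact residues with human IgG1. I cannot assume equal recovery, so I will load below capacity and look for heavy chain in the flow-through. Only substantial unbound intact antibody would justify replacing the protein G column.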